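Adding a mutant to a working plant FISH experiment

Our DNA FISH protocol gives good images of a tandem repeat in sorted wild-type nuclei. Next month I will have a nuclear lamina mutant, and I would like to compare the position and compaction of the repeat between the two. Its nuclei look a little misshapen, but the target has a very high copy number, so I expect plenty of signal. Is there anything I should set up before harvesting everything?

Yes, test your formaldehyde concentration on the mutant itself, and resist raising it to protect those nuclei. Ordinary fixation can give beautiful wild-type slides and completely blank mutant ones. Copy number is no insurance.

In Marchantia I would start both genotypes at 0.1%, which is 62.5 µL of 16% stock in a final 10 mL. That figure rests on qualitative evidence for one antibody-detected repeat. Other plants and loci may differ, and directly labelled oligos may tolerate more.

So split a small harvest of each genotype among 0.1%, 0.3% and 1%, and give everything 30 minutes under vacuum at one temperature. Score how many intact nuclei have signal, fuzzy patches included. You want a single concentration with good DAPI outlines and high, matching detection. Make sure wild type looks as it normally does, and that hybridization doesn't distort either set of nuclei.

If the mutant stays dark, probe spreads fixed in 3:1 ethanol and acetic acid. If those light up, try less formaldehyde. Finally, compare only equally fixed samples and publish the detection rates too.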